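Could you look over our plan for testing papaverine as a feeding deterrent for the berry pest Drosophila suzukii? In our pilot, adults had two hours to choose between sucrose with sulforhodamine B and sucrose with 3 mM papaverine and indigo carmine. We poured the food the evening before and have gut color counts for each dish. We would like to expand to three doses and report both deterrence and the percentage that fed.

Your papaverine shared its food with indigo carmine, and that dye becomes less visible over time in papaverine food. A fly that ate only the treatment may have been recorded as unfed, while one that sampled both foods may have passed for a plain sucrose feeder. Your pilot therefore probably overstates deterrence and gives only a minimum for feeding. Reassigning the blank flies will not rescue it, because the red count is also suspect. I would repeat it as follows.

First, at all three doses, color the papaverine food with 0.5 mg/mL sulforhodamine B and the untreated sucrose with 0.25 mg/mL indigo carmine. This is the change that matters most. Switch sides between dishes, but never switch dyes, since that would bring the bias back into half your data.

Second, include dishes offering untreated sucrose in both colors to learn whether your flies favor either dye.

Third, make fly-free samples of each dye with and without your top dose. Compare them at pouring and again after the overnight wait plus two hours. Do this for future candidate deterrents too, keeping a dye out of any food in which it fades and swapping whenever both colors last.

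Fourth, give separate groups each dyed food alone and dissect their guts. Pale guts could simply mean that they ate little, so judge them against the fly-free samples.

Finally, compute (red − blue)/(red + blue + purple) for each dish, reading negative values as deterrence. Report the percentage of all flies showing any color, and accept dishes at 50% or above.

The evidence for fading is qualitative and comes from two-hour assays in 0.75% agarose with up to a few millimolar papaverine. Its speed and size are unknown, so let those checks tell you what happens with your species and overnight storage.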